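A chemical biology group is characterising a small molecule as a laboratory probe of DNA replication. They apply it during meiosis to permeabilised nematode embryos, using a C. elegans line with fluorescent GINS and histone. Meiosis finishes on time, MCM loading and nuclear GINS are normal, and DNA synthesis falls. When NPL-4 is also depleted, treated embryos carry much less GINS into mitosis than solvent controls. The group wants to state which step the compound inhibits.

Start with what produces the signal. With unloading blocked, mitotic CMG is roughly A × R, where A is the amount assembled and R is the fraction remaining until mitosis. A small product implies a small A only if R is unchanged. Yet activation failure can also leave little mitotic CMG, possibly because inactive complexes are unstable, though that explanation is unproven. We therefore need to observe A before the loss.

Next, bound GINS stands out from soluble GINS when chromatin is compact. These embryos begin replication on compact meiotic chromosomes, which unwinding then loosens. Blocking either assembly or activation thus lengthens the very period in which A is visible.

The procedure follows. Leave NPL-4 undepleted, add compound, and follow the female pronucleus from meiosis II exit. Record decondensation time and the chromosome-to-nucleoplasm GINS ratio, using solvent, cdc-45 RNAi and mcm-10 deletion as references. Delayed chromosomes lacking GINS imply inhibited assembly. Delayed chromosomes retaining GINS, with CDC-45 confirmed, suggest inhibited activation. An assembly block would mask any further effect on activation.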